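An implant designer would assume that if a thin water-attracting coat discourages scarring, a thick one must do better. From my reading, the thick one can be worse than none, probably because letting the polymer chains grow freely leaves a rough surface.

I see something similar in attaching small antibody fragments to lipid vesicles. Vigorous chemical reduction, intended to uncover one linking site, probably uncovers extra ones, so less of the singly linked product forms. The chemistry is unrelated, but both treatments overshoot.

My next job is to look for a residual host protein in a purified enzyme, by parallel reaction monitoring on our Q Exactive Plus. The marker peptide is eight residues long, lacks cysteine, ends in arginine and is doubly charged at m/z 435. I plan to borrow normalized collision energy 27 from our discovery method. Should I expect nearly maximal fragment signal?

I'd be choosing a treatment's strength without knowing whether less does better, and beyond some point strength spoils what it creates. My counterpart to overgrowth or over-reduction is probably fragments breaking again. I should expect reduced signal, and could wrongly pass a batch as clean.

The size of the overshoot is particular to this system. Short, doubly charged, arginine-terminated peptides around this m/z usually do best at a direct energy of 10-12, and my borrowed setting converts to 21. I'll run a standard at the minimum of 10, then go up by twos until the fragment areas clearly shrink. A curve that slopes down from the outset won't mean a failed series. I'll use 10 and note that the instrument goes no lower.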